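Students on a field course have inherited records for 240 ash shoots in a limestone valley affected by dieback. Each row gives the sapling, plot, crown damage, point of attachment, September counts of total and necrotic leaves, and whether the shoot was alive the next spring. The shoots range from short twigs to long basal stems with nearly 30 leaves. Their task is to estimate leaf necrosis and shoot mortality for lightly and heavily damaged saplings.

A straight average would probably understate both outcomes on heavily damaged saplings. To see why, follow how a shoot gets sampled. Crown death removes branches, collar sprouts take their place within reach, and the most vigorous of these can remain nearly undamaged through spring.

Let f be their share of shoots, v their mortality and b the mortality of ordinary shoots. Adding the two contributions gives overall mortality M = (1 − f)b + fv. With v near zero and f at one fifth, M is only four fifths of b. Since f tends to rise with crown damage, the shortfall is greatest on the worst trees.

Necrosis obeys the same equation, with f replaced by the share of leaves. That share is larger, because each sprout carries so many.

Recovering b thus requires separating the classes. Within each crown category, set apart shoots with over 20 leaves, then calculate necrotic leaves over total leaves and dead shoots over scored shoots for each class. Report f too. Evidence for the sprout advantage is slim, so check it, and the dividing line, by graphing both proportions against leaf count within plots.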